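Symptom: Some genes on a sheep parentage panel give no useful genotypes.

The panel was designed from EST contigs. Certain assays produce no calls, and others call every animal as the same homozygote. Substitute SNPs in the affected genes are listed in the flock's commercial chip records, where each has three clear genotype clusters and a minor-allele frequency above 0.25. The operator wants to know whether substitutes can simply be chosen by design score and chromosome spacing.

Uniform homozygous calls can occur when a predicted SNP came from read errors or a scarce haplotype in the transcript alignment. If substitutes depend on that same alignment, they are often invariant too, so those genes should rank below genes with failed assays. Here the chip records already show each substitute segregating in this flock, and nothing depends on the suspect reads. Choose by design score and spacing as usual, treating both kinds of gene alike. Keep clear of oligo sites that failed, and order the replacements.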